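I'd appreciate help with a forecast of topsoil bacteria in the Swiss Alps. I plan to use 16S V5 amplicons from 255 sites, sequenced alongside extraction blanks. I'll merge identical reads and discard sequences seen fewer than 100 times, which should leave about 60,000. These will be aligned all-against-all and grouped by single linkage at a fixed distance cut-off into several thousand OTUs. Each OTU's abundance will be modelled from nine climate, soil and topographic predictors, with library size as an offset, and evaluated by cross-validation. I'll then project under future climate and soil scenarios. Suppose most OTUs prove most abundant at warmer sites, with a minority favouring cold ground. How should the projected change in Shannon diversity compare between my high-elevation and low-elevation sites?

If this forecast proved wrong despite clean blanks and good cross-validation, where would I look? I'd first suspect single linkage, which can chain distinct sequences together and merge warm and cold specialists. To reverse the elevation contrast, though, it would have to conceal much more turnover at one end of the gradient. Removing rare sequences eliminates many bridges, and several thousand OTUs should preserve a broad temperature trend. I'd check the largest clusters and repeat at a tighter cut-off, expecting magnitudes to shift more than the pattern.

Cross-validation also cannot test climates warmer than any sampled. High sites move towards conditions represented downhill, while the lowest move beyond the data, where potential newcomers are missing from my OTU list. That makes the lowland estimate less trustworthy, so I'd flag those sites.

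Shannon diversity depends on proportions, so all OTUs increasing together would change nothing. At cold sites, however, many scarce warm-favouring OTUs should gain against a few cold specialists, improving evenness. At warm sites, that shift has largely happened.

I'd therefore expect a larger increase at high elevations, with little change or a slight decline low down, calculated from renormalised predictions and provided soil changes do not override warming.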